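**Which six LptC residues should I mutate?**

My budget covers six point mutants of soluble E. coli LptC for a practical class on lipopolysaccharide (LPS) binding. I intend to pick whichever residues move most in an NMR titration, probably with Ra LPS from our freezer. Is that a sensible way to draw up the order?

**Best answer:** Base the order on purified smooth LPS. Ra is rough, and rough preparations can show nothing even in detergent, leaving you ranking noise. Smooth LPS gives modest, mappable LptC shifts at 0.8 mg/mL. The reason could be chemistry or dispersal, though it still aggregates and free monomer needn't rise.

Try 0.1 mg/mL first, checking heights relative to the ligand-free spectrum before each increment. Some sugar- or membrane-binders lose a domain's signals, which singles out no residues, and backing off may not help. If yours survive to 0.8 mg/mL, mutate clustered residues shifting over two standard deviations.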